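A microbiologist would naturally assume that a dose which bacteria survive in broth will let some grow on agar. Yet the oxidant diamide, at a concentration that merely delays a Bacillus culture, leaves plates empty. A crowd of cells probably uses the chemical up, while isolated cells face a continual supply.

Mouse researchers meet a similar surprise when delivering a mutant gene to produce a few malformed brain vessels. A seemingly low dose produces dozens, probably because customary doses are meant to reach many cells, and newborn vessels are possibly more susceptible. In both cases, a dose has outlived the conditions that justified it.

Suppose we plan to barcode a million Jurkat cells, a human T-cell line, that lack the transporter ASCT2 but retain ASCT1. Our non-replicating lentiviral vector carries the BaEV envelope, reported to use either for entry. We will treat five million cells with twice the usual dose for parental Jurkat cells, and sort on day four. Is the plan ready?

This dose is also borrowed, and will predict behaviour too much like that of its source. The parental cells correspond to the broth, and ASCT2 is the condition left behind. This time, however, the likely error is too little effect, leaving most barcodes undelivered.

Human ASCT1 alone admits BaEV vectors very poorly, even though it lets the envelope fuse cells efficiently. In engineered kidney cells, the effective titre falls a thousandfold or more. Jurkat cells need their own check, and doubling is no protection. Either switch to the VSV-G envelope, which needs neither transporter, or test several doses on this exact clone beside parental and double-knockout cells. Then divide the required yield by the measured positive fraction and the sorting recovery to find how many cells to sort.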